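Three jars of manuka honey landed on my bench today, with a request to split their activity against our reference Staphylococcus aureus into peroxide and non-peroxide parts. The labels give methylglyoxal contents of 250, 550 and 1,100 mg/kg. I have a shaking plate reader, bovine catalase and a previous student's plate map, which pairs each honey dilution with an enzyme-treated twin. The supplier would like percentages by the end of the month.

Above all, I must add artificial honey matched to each jar's methylglyoxal (MGO), with and without catalase. The enzyme can partly relieve inhibition by MGO alone, so the old map could make MGO activity look like peroxide. Catalase-only wells and peroxide spikes would miss that. Evidence is limited, the mechanism is unsettled and there is no standard correction, so I need my own measurement.

First I'll find the least catalase that clears a peroxide spike in honey. Then I'll dilute the real and artificial honeys identically across 1–32% w/v and inoculate at about 1,000 cells/mL. I expect delays around 1–4% and no growth from roughly 8–16%, so I'll add intermediate doses at the low end. I also need untreated, catalase-only and sugar-only wells, plus albumin at the same mass as catalase. Rescue by albumin would suggest protein binding.

I'll record for 24 hours. Sub-inhibitory manuka mostly extends lag, so final OD would hide the effect, and a short run would mistake late growth for none. I'll interpolate when each well reaches 10% of the untreated maximum blank-corrected OD. Wells that never cross get listed as over 24 hours and stay out of the subtraction.

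Each delay, D, is the crossing time minus that of broth with the same catalase treatment. For each dose, I'll calculate:

P = D(honey) − D(honey + catalase)

R = D(MGO) − D(MGO + catalase)

I'll quote a peroxide share of roughly (P − R)/D(honey) to P/D(honey). If R is negligible, plain subtraction stands. If P doesn't exceed R beyond replicate error, I haven't shown any peroxide contribution. Should growth prove all or nothing, I'll compare minimum inhibitory concentrations instead.

The range is unvalidated, assuming additive delays and similar MGO behaviour in real and artificial honey, so I'll check it against measured peroxide production in diluted honey. I'll call the remainder non-peroxide, since it needn't all be MGO.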